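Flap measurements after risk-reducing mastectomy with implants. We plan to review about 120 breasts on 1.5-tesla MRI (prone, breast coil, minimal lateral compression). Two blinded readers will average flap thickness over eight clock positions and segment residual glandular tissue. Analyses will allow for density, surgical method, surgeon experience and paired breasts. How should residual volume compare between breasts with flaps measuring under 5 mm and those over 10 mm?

Glandular tissue extends irregularly into the subcutaneous fat, so a thicker mastectomy flap is more likely to retain some. The question is whether MRI preserves that relationship after reconstruction.

Breast MRI segmentation was developed on intact breasts, where gland forms sizeable regions that contrast with fat. Here it forms thin remnants beside skin, scar, capsule and implant. At roughly millimetre resolution, small deposits may be missed and scar may be counted as gland. These errors affect absolute volumes, and missed deposits in thin flaps could exaggerate the contrast. Reversing it would require substantial errors favouring thin flaps, which is unlikely when readers distinguish the implant and capsule on suitable sequences.

Prone positioning and compression could also deform a flap lying over an implant. However, moving a breast between these categories requires an error exceeding 5 mm in the average of eight positions. Minimal lateral compression would probably alter that average by roughly a millimetre or less, while leaving tissue volume essentially unchanged.

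Retroareolar remnants can occur regardless of peripheral flap thickness, particularly after nipple-sparing surgery. They should add scatter without erasing the trend, and adjustment for surgical method addresses much of this.

Breasts with flaps over 10 mm should therefore show greater residual glandular volume, and detectable tissue more often, than those under 5 mm. Volumes will probably be skewed and overlapping, with many thin flaps showing none on MRI, although microscopic tissue may remain. The size of the difference cannot be predicted from the design alone.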